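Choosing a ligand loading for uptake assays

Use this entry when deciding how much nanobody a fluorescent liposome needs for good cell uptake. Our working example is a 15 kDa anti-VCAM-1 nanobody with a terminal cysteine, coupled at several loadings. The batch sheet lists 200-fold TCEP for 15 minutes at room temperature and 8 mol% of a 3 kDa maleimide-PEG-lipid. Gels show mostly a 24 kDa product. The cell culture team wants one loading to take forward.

Establish how the protein is anchored before ranking loadings. Otherwise, you may optimize the dose of a misoriented or unfolded ligand.

1. Calculate (product mass − free protein mass) / lipid mass. The example gives (24 − 15) / 3, or three anchors. Do not write this off as odd PEG migration, because TCEP can open the internal disulfide and leave three reactive thiols.
2. Reduce fresh protein more gently, using 200-fold TCEP for 5 minutes at room temperature or 15 minutes on ice. Spin desalt immediately to end the exposure. This favors freeing the terminal cysteine alone.
3. Prepare liposomes with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Fewer reactive neighbors make repeated capture less likely, although dropping to 1–2% can leave half or more of the protein unattached.
4. Couple each loading at pH 7.4 for 2 hours at room temperature, then overnight at 4 °C. Stay within 12–500 maleimides per nanobody, expecting lower efficiency when protein is most crowded. Add 100-fold cysteine over maleimide to cap unused groups.
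5. Run SDS-PAGE beside free nanobody before dialysis, which would remove the evidence of incomplete coupling. Include a few reduction conditions and maleimide fractions at constant total PEG, with the old recipe as a harsh reference.
6. Measure conjugated / (conjugated + free) and the fraction of conjugate near 18 kDa, and keep both high. A heavy band that recedes with milder treatment indicates over-reduction. Rising free protein suggests too little reduction or maleimide.
7. Compare the accepted loadings on receptor-positive and receptor-negative cells, including competition with free nanobody to establish specificity. Take forward the lowest loading that gives adequate specific uptake.

The settings derive from gels of a single nanobody, so repeat the comparison for each new one. Binding loss from extra anchors is plausible but unproven. Confirm the count by mass spectrometry when it matters.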